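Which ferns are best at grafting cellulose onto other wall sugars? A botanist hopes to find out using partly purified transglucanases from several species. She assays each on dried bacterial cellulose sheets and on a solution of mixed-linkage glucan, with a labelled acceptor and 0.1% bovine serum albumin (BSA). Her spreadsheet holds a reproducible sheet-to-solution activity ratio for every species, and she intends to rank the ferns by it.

**1. Why might the ranking mislead?**

Each numerator may reflect how much enzyme stays mobile. Cellulose probably adsorbs the enzyme, confining it to nearby chains, and 0.1% BSA can be far too little to prevent this. The denominator suffers no such loss. A stickier enzyme could therefore rank low despite being a capable catalyst, and replication would simply repeat the error.

**2. How can she obtain fairer ratios and check the cause?**

For every preparation, she spreads about 20 µl of mix on each 20 mg of sheet, varying only BSA: 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v). She repeats the series with the dissolved glucan. A surface effect lifts only the sheet values, while general stabilisation lifts both. With too little material for a series, she starts at 3%, although that dose derives from one enzyme and may not suit hers.

To quantify retention at each dose, she omits acceptor and stores enzyme-loaded sheets overnight in a moist chamber. After soaking them in buffer for roughly six hours, she assays the liquid on the glucan:

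Recovery = eluted activity ÷ activity of enzyme processed identically without cellulose.

Better recovery at higher BSA supports adsorption without proving it. She records each ratio alongside the smallest dose giving nearly full sheet activity, and leaves unranked any ratio that is still drifting with BSA.

**3. Which further controls and caveats belong in her report?**

She titrates and reports both untreated and 6 M NaOH-treated sheets, since accessibility can change activity around tenfold. She keeps them free of hemicellulose, because a coating can more than halve activity. She fixes the temperature, as warmth can favour cellulose over soluble donors. If a fern extract appears stimulatory, she retests it in high BSA to exclude simple protein blocking. Her ranking still cannot establish intrinsic specificity, and cellulose's share in living walls may be much smaller.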